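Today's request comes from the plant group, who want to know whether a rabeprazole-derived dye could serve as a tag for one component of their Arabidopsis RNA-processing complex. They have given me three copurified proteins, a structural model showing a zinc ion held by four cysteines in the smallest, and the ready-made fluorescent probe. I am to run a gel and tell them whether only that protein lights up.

A band from this probe shows where an exchangeable disulfide ended up, which may differ from where it formed. Free thiols can remove the dye or pass it to a neighbour, so blocking them after labelling could make a selective tag look indiscriminate.

I'll cap them first with N-ethylmaleimide (NEM). Zinc largely shields its own cysteines, and they remain able to take up the probe. Working at room temperature in pH 7.5 buffer free of reductant and chelator, I'll combine 10 µL each of 0.2 mg/mL protein and fresh 40 mM NEM. Ten minutes later I'll add 10 µL of 3 µM probe to the same tube, allow just 2.5 minutes, and go straight into non-reducing sample buffer.

I don't know how much this will help a plant complex, and an easily alkylated zinc site would not tolerate pretreatment. Lanes at 0, 1, 10 and 50 mM NEM will show me the least I need for crisp, selective labelling. A duplicate reduced after labelling should go dark. I'll report selectivity under these conditions, without claiming a fraction tagged.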